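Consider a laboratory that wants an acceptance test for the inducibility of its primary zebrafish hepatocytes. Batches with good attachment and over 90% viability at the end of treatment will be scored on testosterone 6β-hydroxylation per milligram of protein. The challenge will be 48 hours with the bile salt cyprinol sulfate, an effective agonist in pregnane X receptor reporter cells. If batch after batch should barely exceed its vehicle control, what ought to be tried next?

Dying cultures are the natural first suspect, but only viable, well-attached batches are scored.

The untested assumption is that a strong stimulus in an engineered cell will also be strong in a native one. An engineered assay isolates one step, receptor activation. In the native cell, uptake, breakdown and the steps leading to active enzyme all help to set the ceiling, and they need not treat every compound alike.

Here the challenge is a bile salt, and the native cell is one that specialises in handling bile salts. Rapid clearance is therefore a plausible, though unproven, reason why cyprinol sulfate raises this activity by only about a fifth at best. With so feeble a challenge, the laboratory would reject sound batches as unresponsive. Moving to another reporter favourite, the steroid androstanol, would repeat the assumption.

For these cells, reporter data should set the dose range, while the size of induction must be measured directly. The compound to try is phenobarbital. It is often dismissed because fish have no constitutive androstane receptor, and it trails androstanol in the reporter, yet it reaches about twice androstanol's activity in hepatocytes. The laboratory should split one batch between the two, bracketing their half-maximal concentrations of roughly 0.9 mM and 20 µM respectively. It should take phenobarbital to about 3 mM, retain the 48-hour exposure and viability requirement, and base the pass mark on the hepatocyte response.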